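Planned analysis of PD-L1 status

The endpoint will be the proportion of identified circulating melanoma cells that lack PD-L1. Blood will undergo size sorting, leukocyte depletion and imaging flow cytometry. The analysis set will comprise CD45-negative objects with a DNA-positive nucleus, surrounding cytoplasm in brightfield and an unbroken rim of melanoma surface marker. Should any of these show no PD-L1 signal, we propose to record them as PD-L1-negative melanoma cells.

A negative stain is misread in enriched melanoma blood when DNA alone is taken as proof of a cell. Bare nuclei account for roughly half of the nucleated background after size sorting and leukocyte depletion, and they pass for marker-negative cells under that definition.

Every object in this analysis set has cytoplasm and a complete, tumor-marker-positive surface. A bare nucleus has neither, regardless of whether it circulated that way or was freed during processing. It therefore enters neither the numerator nor the denominator, and the conventional reading applies.

The PD-L1 threshold will be set with the assay's usual negative control. For each patient, the number of cells below that threshold will be divided by the number in the analysis set. Patients with no qualifying cells will be listed without a proportion. All cells below threshold will be recorded as PD-L1-negative melanoma cells, and each patient's proportion will be reported with its cell count and a binomial confidence interval.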